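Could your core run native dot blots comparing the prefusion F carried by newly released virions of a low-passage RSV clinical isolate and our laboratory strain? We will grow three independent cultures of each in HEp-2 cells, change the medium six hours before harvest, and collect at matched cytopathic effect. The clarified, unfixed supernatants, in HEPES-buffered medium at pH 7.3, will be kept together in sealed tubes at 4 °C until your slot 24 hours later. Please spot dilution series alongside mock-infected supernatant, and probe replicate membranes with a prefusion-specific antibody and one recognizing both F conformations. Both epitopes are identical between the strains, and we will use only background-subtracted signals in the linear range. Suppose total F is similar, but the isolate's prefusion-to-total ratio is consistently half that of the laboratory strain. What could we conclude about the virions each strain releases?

A consistent twofold difference would be hard to blame on detection. Identical epitopes make unequal antibody affinity unlikely, the dilution series guards against saturation, and the mock accounts for medium and ordinary cell material. Clarified supernatant does contain F on vesicles and fragments as well as virions, although matched cytopathic effect and the medium change limit differences in debris. I would believe that the isolate had proportionally less prefusion F on our membrane.

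Was that also true at release? Your particles will be at most about six hours old at harvest, then spend another 24 hours unfixed in medium. HEPES in sealed tubes should keep the pH within a few tenths of a unit on cooling, and RSV F is not triggered by such shifts. But nothing in that medium locks its conformation. Prefusion F is metastable and can refold irreversibly without meeting a cell, and refrigeration cannot be assumed to prevent this. Storing the tubes together gives them equal exposure, yet the rate of loss can depend on residues well outside the epitopes. A laboratory strain may even have been selected for surviving handling.

Suppose both strains release particles with 80% of their F in the prefusion form. If the laboratory strain keeps nearly all of it overnight while the isolate falls to 40%, you get exactly your result. Total F stays similar because the second antibody also counts refolded protein, and all three cultures agree because each repeats the same decay. A true difference at release would look identical, and one time point gives me no way to say which is likelier.

You could therefore conclude that the isolate's material has a lower prefusion share after a day in the cold, but not that its virions emerge that way. Let's time your harvest to our slot, spot aliquots immediately, and spot the same supernatants again after 24 hours at 4 °C. A gap that appears only later points to storage, while one already present and unchanged supports a difference in recently released particles.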